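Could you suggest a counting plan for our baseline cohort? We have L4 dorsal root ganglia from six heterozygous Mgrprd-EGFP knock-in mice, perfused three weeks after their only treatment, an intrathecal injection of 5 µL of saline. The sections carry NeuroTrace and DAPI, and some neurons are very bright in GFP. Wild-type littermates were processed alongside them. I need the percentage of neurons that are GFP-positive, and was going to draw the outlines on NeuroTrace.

A hurried count made with GFP showing would favor conspicuous green cells and could inflate your percentage. Drawing the outlines on NeuroTrace, as you propose, prevents that.

That approach becomes unreliable after heavy viral expression, such as follows high-dose intrathecal AAV9-GFP. Some of the brightest neurons can then lose their Nissl staining, and satellite cell nodules can replace others, so the count needs an additional search in GFP and lesion scoring. Your mice received only saline, and their GFP comes from an endogenous locus. With no vector involved, you can use the ordinary procedure.

1. Code the slides so that the person counting cannot identify the animals.
2. Sample sections at regular intervals through each ganglion from a random start, spacing them widely enough that no neuron is counted twice.
3. Image all sections with the same settings, keeping the brightest cells below saturation.
4. Hide GFP and outline every NeuroTrace-stained neuron with a visible nucleus. Use DAPI to confirm the nucleus, and leave out the small glial cells surrounding each neuron.
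5. Outline neurons from the wild-type littermates in the same way. Use their green autofluorescence to set a single positivity threshold.
6. Measure mean GFP intensity within each outline and apply that threshold throughout.
7. For each mouse, sum the outlined neurons, N, and the positives among them, P. Calculate 100 × P/N.
8. Report the six values with their mean and spread, treating the mouse as the unit of replication.

Describe the result as the percentage of nucleated neuronal profiles that are GFP-positive. Larger nuclei are somewhat more likely to appear in any section, so an unbiased estimate of cell numbers would require stereology. For a routine baseline percentage, your NeuroTrace outlines are sufficient.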